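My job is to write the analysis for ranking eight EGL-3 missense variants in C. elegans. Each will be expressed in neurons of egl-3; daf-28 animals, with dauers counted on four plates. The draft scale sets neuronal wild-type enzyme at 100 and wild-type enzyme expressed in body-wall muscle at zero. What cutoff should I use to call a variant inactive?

Any cutoff inherits its zero, and this zero contains working enzyme that is merely made elsewhere. A protein bound for secretion might still find its targets. If the muscle line is partly rescued, my floor will be too high: weak variants will look dead, and dead ones will score below zero.

Convertases can sometimes rescue from outside their substrates' tissue, possibly after release. For dauers, muscle can work partly and intestine as well as neurons. Results elsewhere conflict, with other phenotypes rescued only from certain neurons, so I'll ask for muscle and intestinal lines to be checked against non-transgenic siblings first.

I'll use (M − T)/(M − B), where M is the siblings' dauer frequency, T the transgenics' and B that of daf-28 alone. Any statement about where EGL-3 is normally required must await tissue-specific removal. I'll report no detectable activity when a variant is expressed comparably to wild type but can't be distinguished from its siblings.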